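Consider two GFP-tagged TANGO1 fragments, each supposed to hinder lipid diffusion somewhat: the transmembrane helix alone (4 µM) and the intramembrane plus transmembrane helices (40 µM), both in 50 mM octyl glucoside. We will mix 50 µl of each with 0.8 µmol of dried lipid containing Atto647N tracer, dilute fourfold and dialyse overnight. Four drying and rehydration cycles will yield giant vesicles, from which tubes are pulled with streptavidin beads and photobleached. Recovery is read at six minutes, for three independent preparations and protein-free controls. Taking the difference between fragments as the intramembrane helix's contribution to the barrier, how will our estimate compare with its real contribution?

The mixtures contain 0.2 nmol of the transmembrane fragment or 2 nmol of the two-helix fragment, giving protein-to-lipid ratios of 1:4,000 and 1:400. Could the vesicles end up with similar densities anyway? Only if the longer fragment incorporated about ten times less efficiently, and nothing here suggests that. Since each fragment hinders diffusion, more copies should slow recovery even without an extra helix. Replicates and protein-free controls cannot separate these effects.

The estimate will therefore very probably exceed the intramembrane helix's real contribution, because it includes the effect of roughly tenfold more protein. Match the inputs and compare vesicles with similar membrane GFP intensity.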